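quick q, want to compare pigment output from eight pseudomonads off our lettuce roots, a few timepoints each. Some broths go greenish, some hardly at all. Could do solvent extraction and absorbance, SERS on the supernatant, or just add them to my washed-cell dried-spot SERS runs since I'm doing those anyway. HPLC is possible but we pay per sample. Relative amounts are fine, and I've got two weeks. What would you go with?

I'd use absorbance, starting with plain supernatant. Green in root pseudomonads is usually pyoverdine, which stays in the water during solvent extraction. Washing cells discards most secreted pigment. Dried spots of P. aeruginosa can still show strong pyocyanin, but this seems to reflect what the cells held at harvest and need not track output into the broth. Supernatant SERS depends too much on competition for the silver to rank strains reliably.

1. Grow three independent cultures per strain in King's B at 28 °C, sampling at about 12, 24 and 48 hours. Use one batch of medium, since iron suppresses pyoverdine.
2. Record OD600, then spin 1 mL for five minutes at 10,000 g.
3. Dilute the supernatant equally in 100 mM Tris at pH 8, because the spectrum depends on pH. Scan from 300 to 750 nm against similarly diluted medium.
4. Compare the peak near 400 nm divided by OD600. For weak producers, use fluorescence with excitation at 400 nm and emission at 460 nm.

If a broth is blue-green, shake it with chloroform in a hood, back-extract into 0.2 M HCl and read pyocyanin at 520 nm. A positive suggests P. aeruginosa, which needs BSL-2 handling. For yellow or orange phenazines, extract acidified supernatant with ethyl acetate and scan that. Pay for HPLC only if you need a few representative pigments identified.

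Check overnight cultures under a UV lamp first, as pyoverdine glows blue-green and largely disappears in cultures grown with 100 µM iron.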